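"The tissue did not respond" is an easy misreading of an overnight mouse intestine culture. Its villi, the tiny projections lining the gut, drop into the medium and can take the entire detectable gene response with them. The remaining wall still yields plenty of RNA. More generally, a healthy-looking sample may lack the very members being sought.

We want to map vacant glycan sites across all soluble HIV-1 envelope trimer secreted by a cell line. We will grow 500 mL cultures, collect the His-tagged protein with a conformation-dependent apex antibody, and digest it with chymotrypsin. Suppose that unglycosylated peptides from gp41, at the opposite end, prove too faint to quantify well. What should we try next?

Before seeking more sensitivity, notice that collection leaves part of the population behind. If that part is unusual, measuring the remainder more carefully cannot reveal it.

| Role | Intestine | Trimer |
|---|---|---|
| Kept | Gut wall | Antibody-bound protein |
| Discarded | Shed villi | Unbound protein |
| Sorted by | Attachment | Recognisable shape |
| Possible false conclusion | No response | Hardly any vacancy |

The two share a sampling problem, though why vacancy should weaken capture is unsettled. Accompanying folding defects are one possibility.

**What to learn:** An antibody that depends on shape or glycans can overstate occupancy by roughly 20 percentage points or more, even at remote sites. The evidence is too narrow to supply a correction factor.

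**What to do:** Divide at least two independent harvests between antibody purification and nickel capture. Isolate the trimer peak from the nickel eluate by size exclusion and verify it on a native gel. Analyse both identically, compare site by site, and build the map from the tag-purified material.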